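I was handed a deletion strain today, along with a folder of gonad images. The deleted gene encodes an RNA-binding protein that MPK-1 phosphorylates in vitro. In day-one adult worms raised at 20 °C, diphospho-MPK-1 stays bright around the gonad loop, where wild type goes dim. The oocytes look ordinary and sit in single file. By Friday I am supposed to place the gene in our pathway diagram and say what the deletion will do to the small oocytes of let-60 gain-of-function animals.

My first impulse is to draw an inhibitor, but the signal is in the wrong place to justify that. Ras-driven small oocytes are attributed to premature activation in early pachytene. Losing rskn-1 also brightens the loop and spares the oocytes, yet it suppresses activated Ras and worsens weak mpk-1. If my protein is a substrate in vivo, it might both relay the signal and feed back on it. That is only a guess, but it makes suppression a serious possibility.

So the job mostly needs two crosses, one into activated let-60 and one into weak mpk-1. I will measure oocytes in wild type, singles and doubles at 20 and 25 °C. If the deletion relieves the small Ras oocytes and further enlarges the mpk-1 oocytes, the gene promotes this output. The reverse would make it an inhibitor.

Meanwhile, I will prelabel mutant and control gonads with different marker antibodies, stain them together, and score early pachytene, midpachytene, loop and oocytes separately. Phospho-HTP-1 will be my downstream check. Friday's diagram gets a question mark.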